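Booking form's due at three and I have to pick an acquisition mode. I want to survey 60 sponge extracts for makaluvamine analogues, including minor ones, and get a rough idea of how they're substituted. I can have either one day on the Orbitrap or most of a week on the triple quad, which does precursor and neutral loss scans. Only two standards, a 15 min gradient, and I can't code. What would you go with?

Book the Orbitrap, with positive-mode full scan and data-dependent MS/MS. Accurate mass gives you formulas, and hence likely methylation, bromination and side chains, and you can search the data again later. Precursor and neutral loss scans only find analogues that fragment as you predict, and two standards are a thin basis for that.

The catch is time. At about 20 minutes per injection including re-equilibration, 60 extracts take 20 hours, leaving room for roughly ten injections of standards, blanks and pools after a quick setup. Check that the day includes unattended overnight running. If it means eight hours, run 15 pools of four extracts, accepting some dilution of the minor compounds.

For the form, put m/z 150 to 800 at 60,000 resolution, with the top five precursors fragmented at 15,000, a 1.2 m/z isolation window and about five seconds of dynamic exclusion. Start with stepped normalized collision energies of 30, 50 and 70, and check them on your standards, because these rigid cores can be hard to break. Begin the gradient at about 5% organic or less, with 0.1% formic acid, as the small analogues elute early.

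To catch the minor ones, bring an inclusion list of known makaluvamines and their plausible methyl, bromo and dehydro variants, with other precursors still allowed. A spreadsheet is enough to make it. Save the last two or three injections for interesting ions that missed MS/MS.

You won't need code afterwards, since MZmine and GNPS have graphical interfaces. Search for expected masses and shared fragments as well as networking, because close analogues don't always cluster. Judge methylation from a 14.016 shift in both the precursor and core fragments. Loss of CH3 or CH4 won't establish it, because even methyl-free makaluvamine I can lose both, apparently by rearrangement. Treat substituent positions as tentative unless they match a standard.

The triple quad is the better choice if you mainly want to quantify known analogues or detect them at trace levels by MRM, so it would make a good follow-up once this survey has supplied the transitions.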